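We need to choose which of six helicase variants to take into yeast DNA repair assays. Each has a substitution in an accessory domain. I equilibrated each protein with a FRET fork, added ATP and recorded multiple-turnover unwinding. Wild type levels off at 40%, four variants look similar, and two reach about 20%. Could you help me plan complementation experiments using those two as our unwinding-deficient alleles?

First establish that those two deserve the label. All your plateaus came from enzyme preincubated with DNA, a setup that can depress yield about twofold, which is the size of your apparent defect. Normalizing to wild type will not help if substitutions change sensitivity to that setup. The effect has been characterized in just one helicase, so check yours before building strains.

Measure all seven proteins under two schedules: five minutes with fork followed by ATP, and five minutes with ATP plus magnesium followed by fork. Hold temperature and final composition constant, and include an ATPase-dead control. Fit each trace with one or two rising exponentials, sum the amplitudes, and compare yields and rates with wild type within each schedule.

Variants that lag under both schedules are your best unwinding-deficient candidates. Any that catch up after ATP exposure have a conditional defect, so their repair phenotypes could not simply be attributed to a weak motor.

Then express your chosen alleles from the native promoter in the deletion strain, alongside wild type, the ATPase-dead allele and empty vector, and confirm comparable protein levels.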